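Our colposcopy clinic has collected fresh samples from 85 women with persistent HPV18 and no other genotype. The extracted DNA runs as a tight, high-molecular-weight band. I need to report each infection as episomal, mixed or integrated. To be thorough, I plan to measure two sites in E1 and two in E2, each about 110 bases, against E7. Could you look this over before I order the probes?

Change the design before ordering. Your four targets inspect only 440 bases of a roughly 6 kb region where the circle can open. A break between them, or in L2 or L1, leaves all four signals intact and gives a false episomal call.

1. Design five HPV18 hydrolysis-probe amplicons of 1–2 kb that together span E1, E2, E4/E5, L2 and L1. This coverage matters most, because every gap is a blind spot.
2. Add an E6/E7 reference, and keep all lengths similar so that fragmentation does not imitate integration.
3. Run each separately with a longer extension and its own standard curve, checking efficiency.
4. Divide each tile's copies by the reference copies and keep the lowest value, since averaging would dilute a lone break.
5. Read values below 0.1 as integrated, 0.1–0.9 as mixed and above 0.9 as presumed episomal. Lower that last boundary if intact controls fall beneath it.

Confirm a subset by junction sequencing. Abundant episomes or full-length tandem integrants can still make a sample with integration look episomal.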